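When a blocker acts on two processes that shape one measurement, its named target is held responsible for both.

Catalase is used to measure how much honey relies on peroxide to inhibit bacteria. Besides destroying peroxide, it can reduce the effect of a second ingredient, methylglyoxal. Subtracting the treated result from the untreated one then overstates peroxide's contribution.

The drug atirmociclib inhibits the cell-cycle enzyme CDK4 and lowers proliferation proteins. At high doses several rebound, probably because it reaches related enzymes and arrests cells at a later stage rich in those proteins. An extra action can thus enlarge an effect or shrink it.

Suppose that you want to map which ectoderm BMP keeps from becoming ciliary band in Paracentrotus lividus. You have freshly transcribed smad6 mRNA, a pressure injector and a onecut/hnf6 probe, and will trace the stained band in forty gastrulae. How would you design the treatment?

| Blocker | Intended target | Also affected | Readout |
|---|---|---|---|
| Catalase | Peroxide | Methylglyoxal activity | Growth delay |
| Atirmociclib | CDK4 | Probably related enzymes | Protein levels |
| Smad6 | BMP signalling | Probably Nodal signalling | Band extent |

BMP represses band identity dorsally and Nodal represses it ventrally. They push the same way, so the error resembles that in honey: blocking both exaggerates BMP's territory.

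The remedy resembles that for atirmociclib, which is to stay within the selective doses. These have to be learned for each system. Here, smad6 mRNA below about 180 µg/ml extends onecut/hnf6 dorsally. Above about 220, it also shuts off Nodal targets and extends staining over all the ectoderm. Between them, the outcome is uncertain. Inject 120, 160, 200 and 280 µg/ml, and make your map at a dose that abolishes dorsal msx while leaving ventral chordin visible in swimming blastulae.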